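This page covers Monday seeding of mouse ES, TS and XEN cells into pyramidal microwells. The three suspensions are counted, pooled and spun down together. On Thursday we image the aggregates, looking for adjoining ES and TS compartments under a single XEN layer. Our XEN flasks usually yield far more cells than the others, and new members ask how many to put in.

1. Load about five XEN cells with six ES and fifteen TS per well. XEN grips ES more strongly than TS does, so ten can enclose ES and exclude TS.
2. Tolerate partial XEN coverage on day 1. The gaps let TS attach before sorting stops, and XEN spreads later.
3. On day 3, require ES–TS contact inside the coat, because XEN around ES alone also looks continuous.
4. Check by varying only XEN, for example three, five and ten cells. The threshold is uncertain, and other labs' results are mixed.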